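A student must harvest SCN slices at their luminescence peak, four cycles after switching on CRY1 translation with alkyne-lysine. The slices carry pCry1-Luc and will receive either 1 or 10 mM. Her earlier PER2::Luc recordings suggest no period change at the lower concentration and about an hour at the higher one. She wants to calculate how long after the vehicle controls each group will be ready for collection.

Peak k occurs at t(k) = t₀ + k(τ + Δ) + d, where t₀ sets the starting phase, τ is baseline period, Δ is induced lengthening and d is a fixed reporting delay. Subtracting a phase-matched control of the same line leaves

harvest delay ≈ kΔ.

Thus d cancels, while any error in Δ grows with each cycle.

Now Δ depends on how added CRY1 acts with its partners. One partner, PER2, is a fusion protein in PER2::Luc but native in pCry1-Luc, so equal τ need not imply equal Δ. The native-PER2 line tends to slow more. An empirical allowance for 1–10 mM gives

harvest delay ≈ k × (old Δ + 0.7 to 1 h).

At 10 mM, four cycles produce about 7–8 h of delay, up to double the 4 h predicted from the old recordings. At 1 mM they produce about 3–4 h, where she would have expected none.

The allowance is weakly established and its mechanism untested. She should book these times provisionally, then update Δ from the first treated cycles.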